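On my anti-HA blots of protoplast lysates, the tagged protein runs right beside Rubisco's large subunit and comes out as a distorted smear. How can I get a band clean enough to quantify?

The likeliest cause is that Rubisco, at about 53 kDa, is overloading that part of the gel and displacing your protein. I'd try these in order.

1. Load less. Run a twofold series from about 10 µg down to 1 µg of total protein, and use a high-affinity anti-HA antibody with sensitive substrate to recover the signal.
2. Improve the separation. Use an 8% gel and run it until the 35 kDa marker nears the bottom. Remove the mannitol or W5 thoroughly before lysis, since leftover salts also distort lanes.
3. If the band becomes too faint, enrich it on anti-HA beads. Covalently coupled beads, elution without reductant and a directly HRP-conjugated detection antibody minimise IgG heavy chain, which also runs near 50 kDa. Keep the beads in excess so that recovery stays proportional.
4. As a fallback, precipitate Rubisco with about 0.1% protamine sulfate, checking that your protein stays in the supernatant, or use a larger tag to move it clear.

The dilution series is also your diagnostic. If the band sharpens, crowding was the problem. If it still smears at low load or after enrichment, suspect modification or degradation, and lyse directly in hot SDS buffer.

For quantification, include untransfected cells, use unsaturated exposures within the linear range, and normalise to a cotransfected tagged control of a different size.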